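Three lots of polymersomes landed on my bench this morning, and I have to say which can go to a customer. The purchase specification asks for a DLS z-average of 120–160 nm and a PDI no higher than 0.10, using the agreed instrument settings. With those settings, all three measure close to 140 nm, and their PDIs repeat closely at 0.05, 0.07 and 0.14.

Would these numbers mislead me? They could if I were claiming a narrow distribution or ranking true widths, because PDI is swayed by aggregates and underweights small particles. Here, though, the specification is written in terms of the DLS readings themselves, so I have measured exactly what the decision requires.

I will compare each lot directly with the limits. All meet the diameter requirement, the lots at 0.05 and 0.07 pass, and the lot at 0.14 fails. I will enter the z-averages, PDIs and settings on the certificates and release the first two.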